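Dear student,

An enzymologist would naturally assume that removing one of three anchors for an iron-sulfur cluster kills the enzyme. Yet substantial activity can remain after chemical rebuilding, probably because excess iron and sulfur fill the weakened site. A real anchor then looks dispensable.

Yeast geneticists meet a similar surprise. A potent enzyme can inhibit growth with its gene switched off, and its "dead" mutant can do so when overproduced, probably because neither is wholly inactive. In both fields, abundance or sensitivity seems to make a remnant count.

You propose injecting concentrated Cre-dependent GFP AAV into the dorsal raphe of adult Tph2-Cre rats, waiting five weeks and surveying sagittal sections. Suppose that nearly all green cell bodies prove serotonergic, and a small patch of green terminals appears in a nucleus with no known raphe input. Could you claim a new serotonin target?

Your vector without Cre resembles the weakened enzyme or repressed gene, and your high dose resembles the excess iron or overproduction. A few wrongly labeled neurons sharing a destination could produce the whole patch.

In mice, these vectors, FLEX included, do leak. Roughly 1–10% of labeled ascending axons can be non-serotonergic, a range drawn mainly from lox-stop-lox designs. For your rats this is a suspicion, which injected Cre-negative littermates would test.

Even so, neither those animals nor your cell body counts can tell you whose axons form that patch. Stain it, and every other field, for GFP, serotonin transporter and serotonin. Check that neighboring serotonin axons stain at the same depth. Claim the target only if one of the two markers follows the green fibers themselves through a confocal stack.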